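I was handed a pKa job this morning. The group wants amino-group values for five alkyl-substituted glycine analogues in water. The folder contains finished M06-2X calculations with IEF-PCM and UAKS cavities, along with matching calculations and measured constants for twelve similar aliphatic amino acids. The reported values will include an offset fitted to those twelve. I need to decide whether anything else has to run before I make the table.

My first thought is whether the solvent model needs changing. IEF-PCM with these cavities can put absolute amino acid pKa values a couple of units high. When raw free energies are converted against computed water and hydronium and reported as they stand, I would choose D-PCM with escaped-charge compensation to reduce that bias.

Here, though, the offset is fitted to the same ionizing group in close relatives. Any shared upward shift goes into that constant and never reaches my table. After such a fit, IEF-PCM can match or beat compensated D-PCM, so I have no reason to repeat the jobs.

I will use the existing energies. For each reference compound I will subtract the calculated amino pKa from the measured one, average those differences, and add the average to the five predictions. Leaving out each reference in turn will give me an estimate of prediction error, and I will look over the residuals for a stray conformer or a misassigned protonation state. The caption will describe the values as calibrated and state the offset.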